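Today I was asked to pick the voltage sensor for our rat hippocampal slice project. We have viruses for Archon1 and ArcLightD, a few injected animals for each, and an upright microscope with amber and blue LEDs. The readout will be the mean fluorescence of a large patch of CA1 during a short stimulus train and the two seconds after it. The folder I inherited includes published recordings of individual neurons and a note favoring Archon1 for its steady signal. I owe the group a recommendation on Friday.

An amber LED over a whole patch of CA1 is very different from the intense red laser on one neuron that earned Archon1 its reputation. I will excite it weakly and collect everything else that glows, so fading autofluorescence might dominate, although that explanation is unproven. Trusting the published stability could leave me underestimating drift about tenfold. I should expect Archon1 to look dimmer and lose several percent within seconds, perhaps twice what ArcLightD loses. There is little evidence behind that order, so I need my own numbers.

I will take full-length sweeps in each field with the stimulator off and the LEDs unchanged, then compute 100 × (F_start − F_end) / F_start before filtering. I also want resting brightness and counts lost, because dimness alone can inflate a percentage. An uninjected slice under both filter sets will reveal the background.

Next I will subtract the blank from each train response, divide by resting fluorescence, and confirm that another blank comes out flat. Archon1 might still give the bigger response, so Friday's table gets separate columns for sensitivity and drift.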